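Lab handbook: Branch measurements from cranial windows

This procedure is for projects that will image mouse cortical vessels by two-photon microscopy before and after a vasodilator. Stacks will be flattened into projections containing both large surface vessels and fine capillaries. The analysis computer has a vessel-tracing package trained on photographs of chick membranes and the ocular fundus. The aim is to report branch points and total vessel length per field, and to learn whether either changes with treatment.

Check the package's branch counts before reporting them. In untreated C57BL/6J skinfold chambers, IKOSA CAM v3.2.0 without extra training gives up to about ten times the manual count, even with similar lengths and nearly correct overlays. Other software, cranial windows and treated vessels each need checking.

1. **Write down which vessels count.** Be explicit about capillaries, because software may include ones that a person leaves out.

2. **Assign one rater to the project.** Even people trained together give systematically different counts.

3. **Select representative images from before and after treatment.** Include the most densely branched, since the gap in chambers grows with the count.

4. **Trace the identical regions by hand.** Skeletonize each tracing and count its junctions. Chamber images take roughly twelve minutes each, which gives a starting point for booking time.

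5. **Compare branches and length separately.** Agreement on length supports the use of length alone.

6. **Inspect the overlay, starting with the widest vessels.** Tally junctions inside a lumen, duplicates, artifacts and misses. Give this step particular care, because the likely cause of the chamber excess is that thick vessels are traced as meshes and junctions are marked repeatedly. A drug that widens vessels could therefore appear to add branches.

7. **Apply no correction factor.** The ratio depends on who traces, and a growing gap cannot be removed by subtracting a constant.

8. **Try retraining if false junctions dominate.** Use your own image type, and repeat steps 3 to 6 on fresh images, since retraining may not solve the problem.

9. **Choose the readout.** Use automated branch counts only when they stay close to the rater's in both conditions, including the densest fields. Hand counting is not proven more accurate, but it is workable and follows a rule you control. Until the package passes, report the single rater's counts.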